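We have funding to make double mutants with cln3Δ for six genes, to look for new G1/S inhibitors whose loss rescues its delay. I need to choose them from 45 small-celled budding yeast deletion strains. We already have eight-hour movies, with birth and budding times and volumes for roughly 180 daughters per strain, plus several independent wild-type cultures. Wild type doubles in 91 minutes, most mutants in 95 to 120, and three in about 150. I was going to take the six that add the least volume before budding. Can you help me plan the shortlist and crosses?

Choose the six by how much they shorten G1 at matched birth size. Your present ranking would favor slow growers. Since ln(V_budding/V_birth) = μT, and duration T at a given birth size changes little with growth rate μ, a strain doubling in 120 minutes loses about a quarter of its log gain with its inhibitors intact. Half or more of small strains may have ordinary timing, so you could waste most of your crosses.

1. Set aside the three slowest strains as unresolved. The timing rule is supported only for doubling times of 86–124 minutes.
2. Film wild type on carbon sources spanning the remaining growth rates. Its curves of G1 duration against birth volume should coincide. Carrying this over to mutants still assumes that both kinds of slowing act alike.
3. Retain daughters born at least 100 minutes before the movie ended, so that long waits are represented. You need 100 or more per strain.
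4. For each mutant, find where the middle 80% of its birth volumes overlaps that of wild type, and make ten equally wide bins there.
5. Compute mutant median duration minus wild-type median duration in every bin. The mean is your ranking score.
6. Perform a rank-sum test per bin and apply Fisher's method, comparing −2Σln(P) with a chi-squared distribution on 20 degrees of freedom. Begin with a cutoff of 0.001.
7. Put your wild-type cultures through the same calculation to estimate false positives and fix a minimum effect.
8. Keep significant negative scores that clear that minimum. Expect shortenings near 10 minutes, occasionally 30. Each should come with lower size-matched gain, or it is probably noise.
9. Refilm the leaders with 300 daughters each, and cross up to six that hold up.

Score each double mutant against cln3Δ in minutes too, after checking its doubling time and birth-size overlap. Slow growth could shrink those large cells and look like rescue. Finally, use a commitment marker before calling any gene an inhibitor, since earlier budding could reflect bud emergence alone.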